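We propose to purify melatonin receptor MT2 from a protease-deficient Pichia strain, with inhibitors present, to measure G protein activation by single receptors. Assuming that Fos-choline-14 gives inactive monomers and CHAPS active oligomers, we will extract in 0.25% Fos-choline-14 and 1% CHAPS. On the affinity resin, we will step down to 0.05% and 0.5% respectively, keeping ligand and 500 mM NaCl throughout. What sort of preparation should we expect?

Proteolysis is a common objection to yeast preparations, but your strain and inhibitors address it reasonably.

I am more concerned that the scheme pairs two complementary agents and then drifts towards just one. An agent that is mild because it disrupts little may also leave things stuck together. As it takes over a mixture, function can look excellent while separation is lost.

CHAPS is your mild agent, and its excess rises from fourfold to tenfold. With the related receptor MT1, a four- to fivefold excess already yields oligomers or aggregates, probably lipid-protein complexes that are incompletely dissolved. I would therefore suspect that you will obtain active clusters, and might credit their signalling to single receptors. This remains a suspicion for MT2, because the evidence concerns one receptor and doesn't distinguish the ratio from the absolute CHAPS concentration.

Please remove the taper and begin with Fos-choline-14 at least matching CHAPS by weight. The MT1 conditions are 0.25% Fos-choline-14 with 0.1% CHAPS for extraction, followed by 0.1% of each for chromatography. That little CHAPS protects MT1 binding despite being far below its own critical micelle concentration, because micelles come from the Fos-choline-14. Run a small MT2 batch this way beside your proposed scheme, and examine both by size exclusion and negative-stain microscopy. Adopt the conditions in which binding travels with particles of monomer size.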